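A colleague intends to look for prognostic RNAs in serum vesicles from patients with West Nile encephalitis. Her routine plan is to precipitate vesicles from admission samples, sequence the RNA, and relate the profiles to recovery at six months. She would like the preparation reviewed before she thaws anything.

Any viral RNA in the pellets could pass for vesicle cargo. In A549 medium, with at least one West Nile strain, heat alone leaves traces, whereas heating with RNase A makes it undetectable by endpoint RT-PCR. Host RNA survives in unknown proportion.

Serum needs its own test. Under containment, split virus-positive serum, add 1 U/mL RNase A, and hold the halves at 56°C or 37°C for 30 minutes before precipitating. Compare them by spike-normalised RT-qPCR. She should adopt the treatment if heating eliminates detectable viral RNA while host RNAs stay similar.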